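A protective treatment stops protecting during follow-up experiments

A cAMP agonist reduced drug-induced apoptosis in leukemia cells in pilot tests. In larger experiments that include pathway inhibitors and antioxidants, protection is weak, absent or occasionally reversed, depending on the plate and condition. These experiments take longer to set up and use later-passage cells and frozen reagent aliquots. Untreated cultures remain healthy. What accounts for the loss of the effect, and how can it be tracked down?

The likeliest explanation is that the added compounds change the response, with longer setup contributing variation between plates. Reversal is the useful clue, because a degraded agonist should lose its effect without increasing death.

First, check the wells containing only drug and agonist in the existing data. If they still show protection, investigate the additives. If they fail too, look at handling, stocks and cells.

1. Additives may block protection or become toxic in combination. A PKA inhibitor should weaken a PKA-dependent effect, while an antioxidant may reduce killing and leave little to rescue. Healthy untreated cells exclude neither. Test each additive alone, with agonist, with drug and with both. If a pair kills without the drug, substitute a chemically unrelated compound or retest at a lower dose. For example, N-acetylcysteine plus 8-CPT-cAMP can kill B-cell precursor leukemia cells, mimicking lost protection. For that pair, switch the antioxidant to 100 µM ascorbate and check that it lowers reactive oxygen species. Neutralize acidic stocks and match total DMSO, ideally at 0.2% or less.

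2. Slow setup changes pretreatment times and lets medium cool and turn alkaline. Effects that follow dosing order or well position point here. Dose one plate at a time from master mixes, vary the layout and fill edge wells with PBS.

3. Frozen stocks may have degraded or precipitated. Compare fresh and frozen agonist and cytotoxic drug, then move to single-use aliquots.

4. Later passages or denser cultures may respond differently. Compare with an early vial at matched density and test for mycoplasma.

The quickest experiment is to repeat the small pilot with current cells, using fresh and frozen agonist side by side, plus the worst additive and its controls. If both stocks protect, cells and aliquots are cleared, leaving the additive or handling. If only fresh works, replace the aliquots. If neither works, check phospho-CREB after 15 to 30 minutes, thaw early cells and retitrate the drug to 40 to 60% death.

When scaling up again, put vehicle, agonist, drug and drug plus agonist on every plate, and interpret additives only where that reference protection holds.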